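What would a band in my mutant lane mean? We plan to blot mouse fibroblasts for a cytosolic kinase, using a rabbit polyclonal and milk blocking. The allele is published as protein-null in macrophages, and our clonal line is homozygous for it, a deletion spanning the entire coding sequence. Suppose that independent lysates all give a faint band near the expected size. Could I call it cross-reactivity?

Borrowing a null from another cell type raises the question of whether the gene is gone or just subdued. Subdued genes can still matter: uninduced benzoate uptake and activation genes can prevent cloning in E. coli, probably because slight expression drains an essential cofactor. Among mouse mutants, the GCN2 splice allele Atchoum is reported blank in macrophages but makes protein in fibroblasts, regardless of UV.

Leftover production needs a template, however. Atchoum keeps every coding exon, whereas your cells have none, so no change of tissue or splicing can restore the kinase. Yes, read the band as cross-reactivity and keep the line as your negative control.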